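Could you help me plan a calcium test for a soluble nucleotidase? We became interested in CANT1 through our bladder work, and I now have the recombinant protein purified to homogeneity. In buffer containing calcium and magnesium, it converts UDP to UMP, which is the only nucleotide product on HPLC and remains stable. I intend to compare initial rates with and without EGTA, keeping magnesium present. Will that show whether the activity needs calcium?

You have one purified enzyme performing one step, so your comparison is appropriate. Separate substrate tests matter in mixtures such as that released by bladder lamina propria. There, EGTA with magnesium can speed ATP loss yet block ADP removal, contrary to expectations from its prominent NTPDase1. That pattern varies between labs and needs checking in each mixture.

Your tube has no second step to respond differently. Measure linear UMP formation with calcium, with excess EGTA, and after calcium add-back, holding pH and free magnesium constant. Subtract enzyme-free blanks and compare the slopes directly.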